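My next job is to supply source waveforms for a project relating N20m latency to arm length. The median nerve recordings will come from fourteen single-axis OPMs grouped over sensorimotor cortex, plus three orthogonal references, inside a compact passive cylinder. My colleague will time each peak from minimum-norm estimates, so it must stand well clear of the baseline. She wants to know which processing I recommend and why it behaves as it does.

I'll recommend provisionally adding first-order homogeneous field correction after filtering, bad-channel removal and reference regression, just before epoching. Peak timing needs good signal-to-noise ratio (SNR), and stopping at regression sacrifices roughly two-thirds of the best source SNR. I must warn her that sensor amplitude will roughly halve, although source amplitude will barely drop.

How much of this can I explain? The operation is understood: it subtracts anything that looks uniform across the sensors, whether from the surroundings or the brain. SNR improves when noise is cut proportionally more than signal, as generally happens here. Why so much signal disappears is less certain. Brain fields may look more uniform over a small patch than over the whole head, but that is only a possible explanation, and my advice doesn't rest on it.

I'll also build an uncorrected version with matching channels, trials and inverse method. For each person, I'll compare the highest sensor and source values of |peak mean − baseline mean| / baseline standard deviation, noting their positions.

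She gets the corrected waveforms if SNR generally improves and the group's maxima are anatomically plausible. She gets both sets if results conflict, and otherwise the uncorrected ones.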